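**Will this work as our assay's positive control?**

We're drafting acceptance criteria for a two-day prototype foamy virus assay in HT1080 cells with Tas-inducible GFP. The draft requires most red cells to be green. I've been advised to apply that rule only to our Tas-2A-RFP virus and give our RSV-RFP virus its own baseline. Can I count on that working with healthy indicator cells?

Yes. The 2A marker reveals only cells making Tas, so most will be green. With RSV-RFP, about one red cell in ten is green at two days, and a majority rule would reject good runs.

Set the RSV baseline from a pilot, using 10% meanwhile. Divide the double positives you want by the product of red fraction and green share to get your minimum acquisition. For 200 events at 2% red, that is 100,000 cells. Put both RFP titer and green share on every QC sheet, since the marker determines which reveals inhibition.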